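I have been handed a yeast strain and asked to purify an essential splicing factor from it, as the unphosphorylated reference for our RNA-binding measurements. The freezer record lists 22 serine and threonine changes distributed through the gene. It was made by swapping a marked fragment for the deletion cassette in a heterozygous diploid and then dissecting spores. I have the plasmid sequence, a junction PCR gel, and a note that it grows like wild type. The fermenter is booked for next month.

My binding comparison depends on this protein having all 22 changes, and nothing in the folder shows that. The plasmid sequence tells me what went in, and the gel tells me where the marker landed. The diploid also had a wild-type copy, which could have erased changes by recombination or repair. Healthy growth is no comfort, since a partial mutant is more likely to be healthy. I know of no reliable rate for these losses, so I have to look.

First, I will amplify the entire gene from this haploid's genomic DNA and read every site, watching those near the fragment ends and far from the marker. I will do the same for haploids from several independent transformants. Mixed peaks would suggest an extra wild-type copy.

Next, I need tetrads with four viable spores and 2:2 marker segregation. If marked spores die, I will sequence the integrated allele in their parent, because that may be the real mutant.

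I will relabel the stocks with what they actually carry. Any reverted site is simply untested, and I cannot call it important because it came back.

If sites keep reverting, I will put the full allele with its own promoter on a centromeric plasmid, transform the deletion diploid, and recover spores carrying both deletion and plasmid. Those get sequenced too. Copy number varies, so my wild-type protein must come from the same vector.

Then I will blot at least three independent samples, divide shifted by total signal, and normalize to wild type on the same gel. That is only a proxy, and unmapped sites may remain, so I should not promise fully unphosphorylated protein.

Before calling the strain normal, I will also check splicing kinetics, localization, and backgrounds lacking parallel pathways. The fermenter run waits for the sequence.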